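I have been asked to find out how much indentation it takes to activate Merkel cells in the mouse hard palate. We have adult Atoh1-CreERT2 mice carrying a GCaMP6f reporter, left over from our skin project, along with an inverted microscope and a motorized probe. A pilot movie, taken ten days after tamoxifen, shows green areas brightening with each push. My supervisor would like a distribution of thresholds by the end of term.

Before measuring thresholds, I need to know which cells are green. In adult oral epithelium, this driver can put roughly nine tenths of its label outside Merkel cells. Other epithelial cells also respond to compression, so the pilot signal could be real calcium, pass every motion control, and still come from the wrong cells. Extra tamoxifen is unlikely to make it more selective.

I will therefore work in this order.

1. I will cross VGLUT3-Cre to GCaMP6f. Nearly all the labeled palatal cells should be Merkel cells, though some sensory neurons will be labeled too.

2. I will stain whole mounts for GFP and the Merkel marker keratin 8 (K8). Specificity is double-positive cells divided by GFP-positive cells, and coverage is double-positive cells divided by K8-positive cells. Where borders blur, I will use areas. Specificity decides whether I can name the responders.

3. I will digest the palate in dispase for 1–1.5 hours at room temperature and peel the flat epithelium behind the rugae. It goes basal side down on a coverslip, under about a millimeter of 1.5–2% low-melting agarose.

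4. Imaging from below, I will press with a flat probe for one second every 45–90 seconds, going deeper each time. I expect thresholds around 100–500 µm.

5. After registration, removal of defocused frames and background subtraction, I will calculate (F − F0)/F0, with F0 as baseline, for single cell bodies 9–12 µm wide. Irregular patches and cells that never recover are out. If we add gingiva, only clustered cells count.

6. I will finish with 75 mM KCl. Almost every Merkel cell should respond, even if only a fifth respond to pressure.

The evidence against the Atoh1 driver is thin, so I will stain our existing cross too and keep it if it passes. Meanwhile, the pilot shows only responses of labeled epithelial cells.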